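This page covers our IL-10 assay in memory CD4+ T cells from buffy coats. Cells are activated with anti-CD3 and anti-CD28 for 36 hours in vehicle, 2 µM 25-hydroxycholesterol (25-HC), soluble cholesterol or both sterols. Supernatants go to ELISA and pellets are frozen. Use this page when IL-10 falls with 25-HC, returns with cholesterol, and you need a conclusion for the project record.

People usually record "cholesterol was limiting", which overlooks that added cholesterol can cancel 25-HC's repression of SREBP-2 targets.

1. Measure LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR in all four pellets, because repression may vanish during rescue.
2. Divide 2^(−ΔCt), where ΔCt is target minus reference Ct, by the donor's vehicle value to remove baseline differences.
3. If rescued cells remain repressed, record probable bypass.
4. If their transcripts recover, record "cholesterol counteracted 25-HC", because supply, renewed synthesis and neutralisation all fit. Intermediates cannot be excluded.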